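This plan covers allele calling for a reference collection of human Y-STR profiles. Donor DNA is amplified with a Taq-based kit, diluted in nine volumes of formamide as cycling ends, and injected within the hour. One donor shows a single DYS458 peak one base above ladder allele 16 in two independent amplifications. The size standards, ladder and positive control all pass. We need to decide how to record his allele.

Rounding this peak to 16 would discard a reproducible variant. A false peak one base long can develop when Taq remains active in stored product and adds a second untemplated base, typically over days in a refrigerator or faster on a bench. These reactions went straight into ample formamide and were sized fresh, so that explanation does not apply, and no storage experiment is needed. We will call the peak against the ladder as usual, record it as microvariant 16.1, and retain both traces as confirmation.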